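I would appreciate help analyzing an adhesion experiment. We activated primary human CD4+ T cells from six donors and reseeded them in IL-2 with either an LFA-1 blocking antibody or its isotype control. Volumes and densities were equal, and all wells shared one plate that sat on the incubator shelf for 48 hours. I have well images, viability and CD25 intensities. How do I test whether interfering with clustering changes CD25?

These data arise because activated T cells stick together through LFA-1 and ICAM-1, and your antibody interrupts that binding while the control leaves it intact. When cells are instead kept apart by days of shaking, the agitation can itself lower CD25 and ICAM-1 despite added IL-2. That finding is not uniform across labs, and anyone using a shaker should check it against still cultures. Your plate stayed on the shelf, so there is no motion effect to account for, and the ordinary paired analysis is right.

First, use the images to confirm that the antibody reduced clustering, and make sure viability is comparable. Gate on live single cells and take the median CD25 intensity of that whole population. Average any replicate wells, then calculate log2(blocked/isotype) for each donor. Report the mean of those six values with its 95% confidence interval, and test it against zero with a one-sample t test.

You can report a consistent difference as the effect of LFA-1 blockade on CD25. You need no additional culture arms.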